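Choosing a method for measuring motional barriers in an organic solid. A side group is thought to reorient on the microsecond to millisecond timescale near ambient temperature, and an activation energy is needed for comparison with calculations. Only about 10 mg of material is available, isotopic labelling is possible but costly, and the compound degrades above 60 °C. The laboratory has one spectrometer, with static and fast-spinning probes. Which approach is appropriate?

I would use natural-abundance 13C cross-polarisation with magic-angle spinning and measure the side group's T1ρ against temperature. This covers roughly 10 to 100 microseconds, and 10 mg usually suffices.

Spin at about 10 kHz with spin-lock fields of 35 to 70 kHz, avoiding once or twice the spinning rate. Take six to eight temperatures from about −20 to 45 °C and fit all fields together to an Arrhenius model, using a rigid carbon as a control. Calibrate with lead nitrate at the same speed, since frictional heating biases the barrier and could degrade the sample. If you use KBr instead, its T1 and shift can give different temperature spans, and hence different barriers. This may not affect your probe, so check both against methanol at three or more set points.

If the motion is nearer milliseconds, use exchange lineshapes or EXSY for resolved sites, or CODEX for equivalent ones. Pay for deuteration and static 2H lineshapes only if peaks overlap or you need the jump geometry.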